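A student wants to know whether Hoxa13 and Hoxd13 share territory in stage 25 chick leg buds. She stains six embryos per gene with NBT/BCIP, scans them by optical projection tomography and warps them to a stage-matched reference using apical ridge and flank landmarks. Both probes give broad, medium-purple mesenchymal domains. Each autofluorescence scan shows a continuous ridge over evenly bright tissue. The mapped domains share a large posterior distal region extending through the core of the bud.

The ridge is visible in every anatomical scan, and that detail guides all three answers.

Question 1. Has the stain compromised her landmarks?

No, they are intact. Trouble arises when dark precipitate hides a thin landmark epithelium by blocking its autofluorescence. The epithelial signal then maps into underlying tissue and falsely overlaps domains there. Her stain is moderate, lies in the mesenchyme and hides no anatomy, so she has no reason to repeat it with fluorescent detection.

Question 2. How should she finish the comparison?

She should carry on with the standard procedure. After checking each anatomical thin-plate spline fit against the reference, she applies that warp to the signal. She then takes the median of the six specimens at each voxel and intersects the two resulting domains. This gives a conservative estimate of their common territory.

Question 3. What may she conclude?

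She can report that the genes overlap broadly in posterior distal mesenchyme. A region extending through the bud's core is on a scale that this mapping handles well.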